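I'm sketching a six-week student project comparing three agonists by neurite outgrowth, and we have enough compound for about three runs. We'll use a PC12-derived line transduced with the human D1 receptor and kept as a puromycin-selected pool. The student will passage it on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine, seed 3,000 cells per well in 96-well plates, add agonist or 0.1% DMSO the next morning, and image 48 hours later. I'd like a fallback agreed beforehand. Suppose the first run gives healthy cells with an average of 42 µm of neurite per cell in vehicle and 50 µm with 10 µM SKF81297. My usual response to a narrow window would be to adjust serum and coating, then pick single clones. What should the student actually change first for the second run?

The window is only 8 µm, but the odd number is the 42. PC12 cells in 15% serum without NGF are normally nearly round, and these would have three or four cell diameters of neurite in vehicle. Collagen and 0.1% DMSO rarely do that, and a glance at the images would exclude bad tracing. A pool with few expressing cells could explain a small response, but not the high baseline. Nor is 10 µM SKF81297 likely to be too little, given its nanomolar potency. I suspect the pathway is already on.

PC12 cells make and release dopamine, and we have given them its receptor. Could there be enough? Assuming 1 fmol stored per cell and 100 µL per well, 3,000 cells releasing their contents once would give 30 nM. Overexpressed D1 can respond at a few to tens of nanomolar. That estimate omits oxidation and reuptake, but also resynthesis and higher concentrations at the cell surface. The maintenance flask may hold ten times more cells per mL, so stimulation could begin well before seeding. I can't dismiss this.

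Would my usual fixes help? Less serum or better adhesion could raise the baseline further. Cloning would consume most of the six weeks and might just select low receptor expression. Constitutive D1 activity or a naturally neuritic subline remains possible, but neither should respond much to removing dopamine. An antagonist would compete with the agonists we want to compare, whereas inhibiting tyrosine hydroxylase leaves the receptor available. It would have to start early enough for existing stores to run down.

I'm fairly confident that the baseline is the problem, and only moderately confident that dopamine causes it, so this deserves a check that uses no scarce compound.

The first change should be to add alpha-methyl-p-tyrosine, starting at around 0.3 mM, for a passage before seeding and throughout the assay, keeping serum, coating and the pool as they are. Before spending run two, the student should compare treated and untreated cells on an agonist-free plate, with and without the D1 antagonist SCH23390, and proceed if synthesis inhibition lowers the baseline in healthy cells.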